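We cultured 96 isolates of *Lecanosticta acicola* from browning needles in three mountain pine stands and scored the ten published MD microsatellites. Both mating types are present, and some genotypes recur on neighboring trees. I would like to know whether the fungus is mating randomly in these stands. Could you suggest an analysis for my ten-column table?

Your ten columns represent at most eight independent loci. In the reference assembly, MD11 lies inside MD1, and MD6 overlaps MD10. This linkage can inflate the association index r̄d under random mating, even after clone correction.

Keep the better-scoring marker from each pair, plus the other six. Define genotypes afresh from those eight, clone-correct within stands, and test each stand using poppr's `ia` with 999 permutations. Then repeat with the opposite pair members. If only the ten-marker table rejects random mating, suspect the overlaps before concluding that reproduction is clonal.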